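At 4°C under strong light, Arabidopsis reportedly suffers if its photosynthesis is checked with saturating flashes more often than hourly. The flashes possibly swamp electron carriers that the cold has left unable to cope, and the resulting decline passes for chilling injury.

In the same plant, mitochondria stained with MitoTracker Red can appear longer than those marked with a fluorescent protein, for reasons still unproven. Every stained sample is affected, so repetition never exposes the error. Each method contributes to a state that is then attributed to the organism.

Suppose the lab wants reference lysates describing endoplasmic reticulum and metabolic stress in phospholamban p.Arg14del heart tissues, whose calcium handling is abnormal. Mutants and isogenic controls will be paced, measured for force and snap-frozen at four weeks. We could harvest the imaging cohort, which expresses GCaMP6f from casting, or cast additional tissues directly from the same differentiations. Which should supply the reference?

Reused specimens bring their measurement history with them, and prolonged probing can leave a biological mark without visible harm. Weeks of GCaMP6f correspond to the repeated flashes, and a wholly transduced cohort, like wholly stained seedlings, offers no unexposed comparison. In this model the mark is a milder disease. Mutants become stronger and less stressed, probably through calcium buffering, while controls weaken slightly. The lysates would understate the pathology. Fewer imaging sessions won't help, because the sensor also binds calcium in the dark.

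Cast the additional tissues, since GCaMP6f partly treats the condition that the reference should describe.

1. Set aside eight untransduced tissues per line for reference lysates and the force deficit.
2. Alongside eight sensor tissues per line, grow eight with an equal dose of empty vector.
3. Match age, pacing and external calcium, and repeat across batches.
4. Compare force, phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts across arms.
5. Store and report sensor samples from both genotypes as separately treated material.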